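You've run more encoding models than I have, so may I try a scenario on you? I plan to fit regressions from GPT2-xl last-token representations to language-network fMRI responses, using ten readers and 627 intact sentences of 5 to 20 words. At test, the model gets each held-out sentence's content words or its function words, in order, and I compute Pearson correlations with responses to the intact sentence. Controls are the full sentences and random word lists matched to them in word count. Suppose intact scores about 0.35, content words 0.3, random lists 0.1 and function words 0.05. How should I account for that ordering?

I find it helpful to imagine being the last-token representation, assembled as the words arrive. In an intact sentence I accumulate its subject matter, its structure and a sense of how far along I am, and the regression learns to read me in that state. Given only content words, I receive something telegraphic, but I still know that it concerns, say, bees and honey. Given only "the of in a", I have almost no idea which sentence I came from. The brain response I must predict hasn't changed.

Could I be failing simply because the string is short? A twelve-word sentence might leave roughly seven content words or five function words, so both conditions shorten my input substantially. For length to explain the gap, losing the first five words would have to cost only 0.05, while losing two more cost another 0.25. The shortest fragments may put me in an unusual state, but such a cliff is unlikely across sentences of 5 to 20 words. Meanwhile, random lists give me the full length and reach only 0.1, well below the shorter content strings.

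Why, then, would random words beat real function words? A matched list preserves the original word count exactly. I carry position information, and language responses tend to grow with sentence length, so that alone could earn a small correlation. Function words preserve the count only noisily. Length is thus a plausible explanation for this 0.05 difference, if it is reliable at all.

I would account for the ordering by saying that content words carry most of the information this mapping uses, so removing function words costs little and keeping only them preserves little. The random-list score is probably a modest baseline from length, and falling below it doesn't mean that function words are harmful. This describes what supports the model's predictions, without showing that readers' language networks ignore function words.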